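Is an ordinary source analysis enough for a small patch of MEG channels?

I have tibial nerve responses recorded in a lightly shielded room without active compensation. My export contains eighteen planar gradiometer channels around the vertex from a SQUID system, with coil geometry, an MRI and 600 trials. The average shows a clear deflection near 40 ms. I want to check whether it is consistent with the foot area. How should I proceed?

Most people would begin by filtering, averaging and computing a minimum-norm estimate with baseline noise covariance, and that is right here. With a small cluster of single-axis magnetometers, leftover uniform interference can justify homogeneous field correction, even at the price of half the amplitude. Your channels are planar gradiometers, whose oppositely wound loops already cancel uniform fields, so that trade offers you nothing. Exclude bad channels, use the proper coil definitions in your forward model and go ahead. Treat maxima near the patch's poorly sensed edges cautiously.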